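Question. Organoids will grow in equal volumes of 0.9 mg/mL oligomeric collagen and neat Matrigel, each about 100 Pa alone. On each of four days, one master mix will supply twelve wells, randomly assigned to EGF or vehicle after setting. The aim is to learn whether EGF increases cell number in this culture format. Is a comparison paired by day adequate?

Model answer. Two equally stiff gels are being combined, which thins both networks and can weaken them out of proportion. Collagen with Matrigel tends to keep its stiffness at 25% Matrigel but become softer than both at 50–75%, probably through dilution and lost fibril connections. This matrix may therefore be well under 100 Pa.

For that to mislead, however, the groups must start in different blends, or the conclusion must rely on an assumed modulus. Here both groups come from the same tube, and the claim concerns only that formulation. Whatever softening occurs is part of the culture format being tested.

The paired design is appropriate as it stands. Average the six wells per treatment for each day, calculate the four log ratios of EGF to vehicle, and report their mean with its confidence interval.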